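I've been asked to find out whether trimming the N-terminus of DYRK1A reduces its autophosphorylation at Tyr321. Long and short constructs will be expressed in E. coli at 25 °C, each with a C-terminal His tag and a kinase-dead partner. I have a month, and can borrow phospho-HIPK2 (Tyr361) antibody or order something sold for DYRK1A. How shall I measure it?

Phosphorylation by host kinases would be the usual objection, but we're using bacteria, and the dead partners would reveal any such background.

Those partners have a limit, though: they remove the entire reaction, and I'm asking about one of its destinations. A readout that pools several destinations drops to zero in such a control exactly as a faithful one would.

Trimming could delete tyrosines that contribute to the band. The short construct would then look weaker even with Tyr321 unchanged, and I'd give the N-terminus a role that it doesn't have.

The borrowed antibody is unsuitable for this claim, similar epitope and citations notwithstanding. It stains bacterial DYRK1A-Y321F, probably through other autophosphorylated tyrosines, so an activity-dependent band doesn't single out Tyr321. Nor would "DYRK1A" on a vial prove anything.

I'll make Y321F in both lengths and grow all six constructs together. Each candidate antibody gets the full panel, as does a general phosphotyrosine antibody, with dead-lane background removed and signals divided by anti-His. I'll choose one that goes blank on both Y321F proteins, provided they still carry phosphotyrosine elsewhere. If they don't, or no candidate qualifies, I'll examine the site by tandem mass spectrometry.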